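How can a treatment seem to rescue cells without doing anything? In developing fly wings, certain slow-growing cells cover more territory in females than in males, for unknown reasons. Collect larvae without sexing them, happen to get more females in the treated group, and you have an apparent rescue.

Now consider a DNA replication origin, whose strength is judged from new DNA at one neighbouring site. The signal forms a peak. Delete some intervening sequence, and your site sits higher on that peak, flattering the origin. Both comparisons have quietly exchanged one sample for another that already had a different value.

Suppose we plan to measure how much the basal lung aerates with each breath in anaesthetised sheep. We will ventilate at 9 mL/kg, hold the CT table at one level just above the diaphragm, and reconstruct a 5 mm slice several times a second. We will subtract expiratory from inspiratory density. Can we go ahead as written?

Our two breathing phases are the two batches of larvae, and the lung sliding through the plane changes who gets counted. We cannot simply pick one sex, though. Density varies continuously, like the origin's signal, so we need a slope and a distance.

In pigs, lung just above the diaphragm can become denser towards the hila, by roughly 3 HU/mm. Inspiration brings that tissue into view and hides part of the fall, leaving a conservative measurement. Even in pigs, findings differ between labs. For sheep it is only a suspicion, and the sign could differ, but we risk underrating their aeration.

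So add a check first. Take three neighbouring slices at once during ventilation, leave out large vessels and airways, and regress inspiratory density on cranial position. Register expiratory and inspiratory volumes to find the caudal travel. If slope times travel is negligible, proceed. Otherwise subtract it from the observed change, and see whether tracked tissue agrees.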